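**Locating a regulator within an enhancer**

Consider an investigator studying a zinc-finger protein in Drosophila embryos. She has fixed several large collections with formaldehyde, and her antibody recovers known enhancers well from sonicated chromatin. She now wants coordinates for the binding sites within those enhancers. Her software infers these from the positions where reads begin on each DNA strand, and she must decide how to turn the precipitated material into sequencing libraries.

The library should preserve the sonication breakpoints, because they carry the positional information. Every specifically recovered fragment spans the crosslink, so forward 5′ ends lie to its left and reverse ends to its right.

On-bead Tn5 tagmentation might be expected to trim closer to the protein. In practice it can scatter both strands' ends to both sides, favor longer inserts and add sequence bias. Tn5 probably holds cut pieces together, allowing those without the crosslink to survive washing. This explanation is unproven, and few factors have been examined.

The investigator should therefore sonicate consistently to short fragments, immunoprecipitate, elute, reverse crosslinks and purify. She then end-repairs, A-tails, **ligates adapters with T4 DNA ligase** and indexes by PCR. After removing adapter dimers without losing short inserts, she sequences paired-end.

Plots of each strand's ends around strong, isolated motifs give the lobe separation, d. Shifting forward ends right and reverse ends left by d/2, then smoothing, yields a summit for each site. Motifs closer together than the error seen in summit-to-motif distances and replicates remain unresolved.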